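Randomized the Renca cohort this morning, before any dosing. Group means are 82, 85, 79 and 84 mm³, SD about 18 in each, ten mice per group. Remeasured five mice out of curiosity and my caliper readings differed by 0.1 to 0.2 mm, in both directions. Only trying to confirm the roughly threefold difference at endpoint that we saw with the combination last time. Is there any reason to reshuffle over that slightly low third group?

No, keep the groups as they are. With an SD of 18 and ten mice per group, the standard error of each mean is about 5.7 mm³, so means from 79 to 85 are well balanced. Your third group is only about 4% below the overall mean, which is negligible against a threefold effect.

The repeat readings are fine too. Differences of 0.1 to 0.2 mm in both directions are ordinary caliper variation, and at this tumor size they shift a calculated volume by several cubic millimeters, about as much as the gap you are looking at.

Record the allocation and start dosing as planned. Keep each mouse's baseline volume, since specifying it now as a covariate in the analysis of log endpoint volume will account for the small starting differences and may improve precision.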